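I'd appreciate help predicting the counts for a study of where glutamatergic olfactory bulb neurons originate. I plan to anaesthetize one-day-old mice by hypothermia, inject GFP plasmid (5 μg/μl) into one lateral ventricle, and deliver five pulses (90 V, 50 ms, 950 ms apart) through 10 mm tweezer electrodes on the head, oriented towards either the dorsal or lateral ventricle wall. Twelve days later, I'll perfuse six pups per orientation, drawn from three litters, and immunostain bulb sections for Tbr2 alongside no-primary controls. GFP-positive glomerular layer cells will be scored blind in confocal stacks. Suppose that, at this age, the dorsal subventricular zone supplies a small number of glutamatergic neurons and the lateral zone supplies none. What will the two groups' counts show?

Electroporation drives plasmid towards the positive electrode and into radial glia lining that side of the ventricle. Their descendants carry GFP to the bulb, and twelve days is enough for many to reach the glomerular layer.

Plasmid might also reach progenitors within the bulb, allowing locally born neurons to pass as migrants. The electrodes are large relative to a newborn's head, but transfection requires both concentrated DNA and a sufficient field, which coincide mainly at the injected ventricle. To erase the contrast, local labelling would need to yield about as many Tbr2-positive cells as the dorsal wall does. That is unlikely, particularly as most resident glutamatergic neurons are already postmitotic and away from the lumen. Such labelling would also tend to appear with both orientations, making the lateral group a useful check.

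Lateral targeting could likewise catch the adjoining dorsal wall. However, a small spillover into a region producing only a few glutamatergic neurons should contribute an occasional cell at most.

Both groups should therefore contain GFP-positive glomerular layer cells, probably more after dorsal targeting, since the lateral wall mainly supplies granule cells. In the dorsal group, a small minority should be Tbr2-positive, roughly a few per cent, while the lateral group should have none or almost none. Most labelled cells in both groups will be Tbr2-negative interneurons, so several sections per pup will be needed to capture the rare dorsal contribution.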